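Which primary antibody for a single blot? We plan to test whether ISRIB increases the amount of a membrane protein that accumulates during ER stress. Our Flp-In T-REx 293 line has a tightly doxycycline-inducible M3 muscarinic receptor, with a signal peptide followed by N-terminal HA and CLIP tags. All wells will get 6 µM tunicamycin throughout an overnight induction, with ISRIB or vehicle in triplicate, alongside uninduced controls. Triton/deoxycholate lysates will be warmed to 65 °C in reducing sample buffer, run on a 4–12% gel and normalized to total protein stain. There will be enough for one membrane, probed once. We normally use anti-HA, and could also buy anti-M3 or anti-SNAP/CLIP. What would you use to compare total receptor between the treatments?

The receptor carries HA behind a signal peptide, so the tag should sit in the ER lumen and later outside the cell. Induction is tight and tunicamycin is present throughout, so both treatment groups should contain mostly unglycosylated receptor, with little older material. The familiar anti-HA looks like the sensible choice.

For it to give a wrong comparison on a well-run blot, ISRIB would have to change the HA signal per receptor. The most plausible route is apoptosis. Overnight tunicamycin can activate caspases, ISRIB can alter survival under stress, and caspases can cut within HA and destroy the epitope. Unequal cell death could then masquerade as unequal receptor abundance.

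But those caspases are cytosolic, and this tag is across a membrane from them. Molecules that failed translocation or were pulled back out for degradation could be exposed, although I expect them to be a small, short-lived pool. The accumulating membrane-inserted receptor should keep its epitope, so this concern does not justify changing antibodies.

Signal peptide removal should also leave HA intact, since the tag lies downstream of the cleavage site. Differential masking by N-glycans is unlikely when both groups receive tunicamycin from the start. Some receptor may aggregate at 65 °C, but a different primary would not recover protein that failed to enter the gel.

Buying an antibody therefore gains little. Anti-SNAP/CLIP reports the same luminal end of the protein. Anti-M3 brings uncertain specificity to an experiment with only one membrane, and may recognize a cytosolic region more exposed to proteolysis than the tag is.

I would use your usual anti-HA, normalized to total protein as planned. My one precaution would be to quantify all induction-dependent signal at and above the full-length position in an unsaturated exposure, using the uninduced lanes as background, so that a shift into oligomers is not read as loss. I am quite confident this will give a fair comparison between ISRIB and vehicle.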